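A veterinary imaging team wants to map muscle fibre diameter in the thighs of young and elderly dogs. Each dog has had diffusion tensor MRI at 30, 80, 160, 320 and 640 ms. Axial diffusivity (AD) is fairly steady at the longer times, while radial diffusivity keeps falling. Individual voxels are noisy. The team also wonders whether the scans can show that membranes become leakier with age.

Question 1. The usual shortcut fixes free diffusivity, D0, to AD, which probably sets it too high. What does that do to a random permeable barrier fit?

Answer. The shortcut is attractive because different pairs of membrane time scale τ and membrane density ζ give almost the same curve, making free voxel fits unstable. However, an inflated D0 makes water seem more restricted, so τ falls and ζ rises. Diameter, 2√(D0·τ)/ζ, then drops, possibly by tens of micrometres, while permeability, √(D0/(4τ)), climbs. Bounding τ removes little of the diameter error. Guessing a lower D0 is also risky, because undershooting distorts diameter even more.

Question 2. How should the team produce its maps?

Answer. First, average each dog's radial diffusivity over a large muscle region at each time, and fit all three parameters freely. Second, divide the fitted D0 by mean AD at times above 50 ms. Healthy human legs give about 0.9, but this rests on one scanner without histology, so the dogs need their own ratio. Third, fix each dog's D0 to the cohort ratio times its mean AD. Fourth, bound τ around the regional estimates, treating the human range of 350–750 ms only as a guide. Finally, search 100 random dictionaries of 1,000 curves for each voxel, using ζ between 0.1 and 3 and independent noise matching the scans, and take the median of the best matches.

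Question 3. Which results deserve trust?

Answer. Realistic values prove nothing, because random parameters already give diameters of mostly 25–100 µm. Compare the histograms with such draws, and the maps with the regional free fits. Refit with D0 shifted by ±10%. Crowding at the lower τ bound suggests D0 is too high, and crowding at the upper bound suggests the reverse. Compare ages by diameter, favouring rankings. Permeability largely restates D0 and the τ bounds, so it cannot answer the leakiness question.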